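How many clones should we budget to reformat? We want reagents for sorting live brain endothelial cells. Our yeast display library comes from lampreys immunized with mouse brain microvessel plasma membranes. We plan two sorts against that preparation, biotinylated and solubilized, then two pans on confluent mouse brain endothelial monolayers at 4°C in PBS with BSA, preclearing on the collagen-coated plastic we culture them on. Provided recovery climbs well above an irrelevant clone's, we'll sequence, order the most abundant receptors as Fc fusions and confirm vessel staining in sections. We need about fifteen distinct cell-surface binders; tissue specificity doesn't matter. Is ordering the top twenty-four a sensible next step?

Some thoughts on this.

Getting fifteen from twenty-four requires a hit rate above 60%, so I need to consider what this selection rewards. Plastic and collagen binders should be reduced by preclearing, and biotin or streptavidin binders should fade during panning. Working at 4°C limits internalization, while intact monolayers hide most intracellular epitopes. Broadly expressed antigens are acceptable here.

What else is present at every stage? Brain microvessels are wrapped in basement membrane, which can readily carry over into a plasma membrane preparation. The lampreys probably saw it, and the sorts use that same material. Confluent endothelial cells then deposit their own laminin, fibronectin and proteoglycans, which collagen-coated plastic lacks. Wherever that matrix is exposed, highly multivalent yeast can attach. Lamprey receptors are also good at recognizing glycans, which matrix supplies abundantly.

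Would the planned checks catch this? Matrix binders would be recovered well above an irrelevant clone and would outline vessels beautifully in sections, where ordinary microscopy barely separates thin endothelium from its basement membrane. Yet they could fail on enzymatically dissociated cells. Ranking by abundance might therefore concentrate the wrong reagents, with related sequences reducing diversity further.

I think it more likely than not that the top twenty-four would yield fewer than fifteen distinct surface binders, and matrix binders could even dominate. I cannot predict their share closely.

I would hold the order and first screen one or two hundred sequence-distinct clones, still on yeast, against decellularized matrix from the same cultures. I would then check the matrix-negative clones for binding to live brain endothelial cells dissociated by the intended sorting protocol. My budget would be about thirty Fc fusions, drawn from different sequence families among those that pass.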